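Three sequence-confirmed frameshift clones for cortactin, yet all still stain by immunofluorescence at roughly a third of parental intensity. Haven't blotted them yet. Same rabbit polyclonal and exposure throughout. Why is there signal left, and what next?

My best bet is that the polyclonal is recognising something other than cortactin. A third of parental intensity is quite plausible as background, especially if you haven't subtracted a secondary-only control. The pattern is a good clue: real cortactin concentrates at lamellipodial edges and in actin-rich puncta, so diffuse or nuclear staining with no enrichment there points to background.

The next possibility is residual protein. Frameshifted cells can skip the edited exon or restart at a downstream ATG, and a polyclonal may detect either product, or an N-terminal fragment. This is more likely if all three clones came from one guide. A missed wild-type or in-frame allele is also worth excluding, particularly if your line has the 11q13 amplification that includes CTTN. Amplicon sequencing will catch alleles that a few cloned Sanger reads miss.

Blot them next. Run 20 to 30 µg of each clone on a gradient gel beside parental lysate at 100, 30 and 10 percent, and keep the whole membrane. Probe with your polyclonal and with a second antibody whose epitope lies downstream of the cut. Cortactin runs at about 80 to 85 kDa. Loss of that band with nothing new supports a true knockout, a new smaller band suggests skipping or reinitiation, and an apparently full-length band suggests a surviving allele or a small in-frame deletion. RT-PCR across the neighbouring exons will identify skipping.

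If the blot is ambiguous, treat parental cells and one clone with cortactin siRNA for 72 hours and stain again. Provided the parental signal drops, staining that persists in the clone is nonspecific. In that case, keep the clones and titrate the antibody down or switch to a knockout-validated monoclonal. If protein remains, retarget with two guides that delete a substantial region shared by all isoforms.

When you restain, include phalloidin and mix dye-labelled parental cells with a clone on one coverslip, so you can compare them in the same field.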